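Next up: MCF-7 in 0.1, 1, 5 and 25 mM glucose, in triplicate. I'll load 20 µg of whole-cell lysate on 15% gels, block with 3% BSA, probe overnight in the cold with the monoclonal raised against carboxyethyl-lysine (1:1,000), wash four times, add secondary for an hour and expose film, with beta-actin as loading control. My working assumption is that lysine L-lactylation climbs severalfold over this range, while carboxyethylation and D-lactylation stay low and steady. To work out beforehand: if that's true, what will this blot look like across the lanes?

Let's start with what the antibody sees. Carboxyethyl-lysine has the same mass as the two lactyl-lysines, but it is a secondary amine with a free carboxylate, so it carries two charges. The lactyl forms are neutral amides with a hydroxyl group.

Could rising L-lactylation still leak into our signal? Suppose, for rough illustration, that it starts ten times as abundant as carboxyethylation and rises fivefold. With 1% cross-recognition, our signal goes from 1.1 to 1.5; with 0.1%, it goes from 1.01 to 1.05. We would need several percent, or a much larger excess, for a convincing climb. Given the difference in charge and linkage, good discrimination is likelier, and a dot blot of the three modified peptides would check it.

Next we can ask whether the block competes. Our 3% BSA is roughly 450 µM, against perhaps 7 nM antibody, so even trace carboxyethylation of albumin could outnumber the antibody if we also use it as diluent. What matters, though, is the concentration of accessible adducts relative to binding affinity. A glycated lot could weaken bands or add haze, but it would do so across all lanes without creating a trend.

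Does glucose run out? Two millilitres at 0.1 mM holds 0.2 µmol, which a million cells could use in roughly an hour or a few. Even 1 mM may be exhausted overnight. Those lanes therefore represent starvation, but we have already assumed that carboxyethylation stays steady, and we are loading equal protein.

So we expect faint bands of about the same pattern and intensity from 0.1 to 25 mM, possibly barely above background, with even actin. The severalfold rise should be invisible here and needs an L-lactyl-lysine antibody on a parallel blot. A lane of carboxyethylated protein would let us distinguish a truly low signal from failed detection.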